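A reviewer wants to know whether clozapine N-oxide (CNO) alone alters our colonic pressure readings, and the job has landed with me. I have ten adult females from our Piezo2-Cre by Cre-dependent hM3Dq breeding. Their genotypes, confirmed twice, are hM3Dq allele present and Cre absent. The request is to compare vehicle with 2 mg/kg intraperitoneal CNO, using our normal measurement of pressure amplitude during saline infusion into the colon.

Females from this breeding make me look at the genotypes first. When they inherit both alleles, hM3Dq is expressed throughout the Piezo2 lineage, and this dose can kill them. Cutting the dose or going intrathecal hasn't given a usable window, which is why activation experiments in females need the receptor confined to colonic afferents.

My ten have no Cre. The stop cassette stays in place, so that hazard is absent, and Cre-negative females tolerate CNO. I have no reason to order virus or reduce the dose. In fact, a lower dose wouldn't answer the reviewer. I'll run an ordinary crossover.

1. I'll match each ear tag to its genotype record and habituate the mice to handling and the apparatus, since stress can affect colonic responses.
2. I'll prepare CNO and matching vehicle, with equal injection volumes per body weight, and have someone else code the tubes.
3. I'll randomly assign five mice to receive CNO first and five to receive vehicle first.
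4. At each session, I'll record a baseline with our usual catheter position and infusion rate.
5. I'll inject vehicle or 2 mg/kg CNO, carry out normal welfare checks, and record again within one to two hours, matching the delay used in our main experiment.
6. After several days of washout, I'll give each mouse the other treatment at the same time of day.
7. With the tubes still coded, I'll calculate the change from baseline for each session. After decoding, I'll subtract each mouse's vehicle change from her CNO change and report the mean with its confidence interval.

A narrow interval around zero would mean that CNO alone has little effect on our readout at this dose. I'll keep the conclusion to that, because these mice say nothing about what their Cre-positive sisters could tolerate.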